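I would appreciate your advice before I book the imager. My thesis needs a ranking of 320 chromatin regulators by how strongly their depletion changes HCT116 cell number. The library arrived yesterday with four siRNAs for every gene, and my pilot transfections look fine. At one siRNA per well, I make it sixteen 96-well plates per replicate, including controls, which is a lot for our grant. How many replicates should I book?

Book two independent replicates of four plates each, and pool every gene's siRNAs in equal parts at your pilot's total concentration. Sixteen plates of singles may give no more reproducible a ranking. Normalize within plates, then rank the duplicate averages. Any further money belongs with new sequences for the best hits, as off-target bias survives however often you repeat a reagent. Not every lab finds pools as good, so run a subset in duplicate both ways and see whether singles clearly match an independent vendor's gene scores better. Otherwise, carry on with pools.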